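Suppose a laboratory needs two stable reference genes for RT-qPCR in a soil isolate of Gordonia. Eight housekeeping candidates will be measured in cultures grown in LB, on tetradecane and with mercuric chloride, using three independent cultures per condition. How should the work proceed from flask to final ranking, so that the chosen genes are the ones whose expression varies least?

Work backwards from the ranking. It comes from Cq values, which reflect transcript abundance multiplied by the fraction recovered in amplifiable form. Poor recovery can therefore make a steady gene look unstable, so extraction must be settled first.

Gordonia's tough mycolic acid envelope suggests force, yet 1–3 mm steel beads rarely deliver visible rRNA bands. Concentrated lysozyme followed by the RNA Solo silica column almost always does. That gives the procedure.

1. Digest about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme for 1 h at 37 °C, then purify with RNA Solo. Recovery is dependable in these three kinds of medium, usually without SDS.
2. Because integrity varies, inspect every preparation on a gel. Expect a 23S:16S ratio around 1.5, and suspect degradation below 1.
3. Because DNA also amplifies, use DNase and controls lacking reverse transcriptase.

Nobody has shown that transcripts hold steady through the warm hour, so the ranking applies to cells processed this way. Choose the two steadiest candidates from these preparations, and keep the same extraction for the experiments they will normalise.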